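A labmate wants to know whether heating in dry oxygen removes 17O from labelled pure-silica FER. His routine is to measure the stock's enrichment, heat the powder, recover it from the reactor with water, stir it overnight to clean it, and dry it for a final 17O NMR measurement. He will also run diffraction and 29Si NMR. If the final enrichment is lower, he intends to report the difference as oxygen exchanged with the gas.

That report could credit the gas with label that was really lost during cleanup. Pure-silica FER swaps framework oxygen with liquid water without any heating, and being hydrophobic does not protect it. Ordinary water strips label from CHA, and he should expect the same of FER, though the amount isn't established. Nearly unchanged diffraction and 29Si spectra would not clear the wash, because neither measures oxygen isotopes.

I would first try recovering the labelled powder dry, and check its enrichment promptly against a known standard. Any rehearsal of the wet handling can use unlabelled FER.

Should he need the wash, he must test it before spending the batch. He takes a little unheated labelled stock, runs half through the recovery and overnight stir in ordinary water, and holds half back dry. He dries the two alike, then compares short-flip-angle 17O magic-angle-spinning intensities per milligram. A fall larger than the scatter means the cleanup itself removes label.

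I would approve the experiment once he can separate that loss from the effect of the gas.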